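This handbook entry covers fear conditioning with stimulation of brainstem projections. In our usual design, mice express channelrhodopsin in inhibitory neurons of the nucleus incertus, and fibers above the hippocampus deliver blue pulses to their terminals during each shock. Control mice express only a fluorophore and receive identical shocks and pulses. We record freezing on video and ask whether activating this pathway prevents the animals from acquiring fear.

Most people would first test with the laser off and take low freezing as failed learning. However, this pathway inhibits hippocampal somatostatin cells, and a memory formed during that inhibition may need it again for retrieval. Labs have obtained mixed results, so check your own preparation as follows.

1. Before training, record three minutes off and three minutes on. This reveals whether stimulation alone causes freezing.
2. Include opsin mice shocked without light, adding them later if necessary. They should show no rise under light if the response depends on pairing.
3. About 24 hours after training, schedule shock-free tests in both a distinctly novel context and the training context. Use both because this pathway can evoke freezing in new surroundings, while other manipulations may work only in the original ones. Counterbalance the order so that it is not confounded with context.
4. In each context, tether the mouse and record two minutes without light, allowing generalized freezing to subside.
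5. Stimulate for three minutes with the training fibers, wavelength, power, and pulse pattern, so that you reach the same cells. Any rise should begin within about a minute.
6. Record two more minutes without light to establish reversal.
7. Measure natural recall in a laser-off training-context session. Run it last or counterbalance its position, because earlier testing can alter later freezing.
8. Calculate percent freezing during light minus that during the first off period, per mouse and context. Compare with fluorophore controls to account for illumination, and plot 30-second bins to show timing.

Poor natural recall with a reversible, pairing-dependent rise in either context means a fear association formed, although the stimulation itself could be its cue. A rise only in the training context suggests that retrieval needs context too. Read that context cautiously, since natural recall can mask a rise and the manipulation can disrupt recall. Uniformly poor recall, with a verified manipulation and controls that learned, supports impaired formation or consolidation but does not prove it.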